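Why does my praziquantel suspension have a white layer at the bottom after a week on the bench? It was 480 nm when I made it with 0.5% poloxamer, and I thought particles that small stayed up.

The layer is most likely settled praziquantel. Even 480 nm particles can sink a few millimetres a day, and clumps or larger crystals fall faster. Invert the bottle ten times, then resize it and check an undiluted drop under a microscope, since DLS can miss a few large crystals.

- If it returns to about 480 nm with no large crystals, it is ordinary settling. Shake before use, or add about 0.2% xanthan gum to slow it.
- If it only recovers with sonication, it has aggregated. Try 1 to 2% poloxamer, or add 0.05% sodium lauryl sulfate.
- If you see needles or other crystals several microns long, it has probably ripened, even if the size reads normal. Try about 0.5% HPMC or PVP, keep the temperature steady and avoid extra surfactant, which can speed growth.

Always mix before sampling, since the top liquid alone reads misleadingly small. If growth persists, make it fresh or freeze-dry it with trehalose.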